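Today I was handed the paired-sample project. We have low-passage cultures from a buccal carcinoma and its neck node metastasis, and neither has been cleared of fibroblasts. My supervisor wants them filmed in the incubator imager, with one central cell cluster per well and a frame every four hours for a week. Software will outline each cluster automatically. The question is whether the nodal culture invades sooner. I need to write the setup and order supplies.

My first thought is to stiffen the Matrigel with collagen I, since serum medium alone will probably leave me filming little spheres. But both cultures carry fibroblasts, and I am packing them into one spot. They would haul on the collagen and could destroy the gel around day five. The software would keep drawing outlines, and I might mistake stronger pulling for weaker invasion. I cannot count on a low dose being safe either.

So I will order plain Matrigel, use it at 4 mg/mL, and make the medium responsible for invasion.

First I need cancer-associated fibroblasts, preferably myofibroblastic ones at about passage four, grown in DMEM/F12 plus 10% fetal bovine serum. At 80–90% confluence I will harvest their medium, centrifuge it, filter it at 0.22 µm and bank it at −80°C. One pool will serve both cultures. My working feed will be 50% of this and 50% complete Endothelial Cell Growth Medium 2, which brings EGF, FGF2, IGF1 and VEGF. Just cutting serum would cost me the fibroblasts.

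On seeding day I will lay 30 µL of gel per well in a 96-well imaging plate and wait two hours. Then I will add 10 µL more and inject 5,000 cells in 5 µL into its middle while it is still liquid. I have pencilled in feeds every two to three days, an untested schedule.

From each frame I want area and perimeter²/(4π × area), where values climbing above one mean a more ragged edge. Afterwards I will stain for E-cadherin and vimentin to see whether both populations lasted, keeping double-positive cells out of the fibroblast tally because they may be tumour cells in partial epithelial–mesenchymal transition.

These conditions rest on thin evidence. I will film an untreated week of both cultures first, checking the late frames for gel retreat and the bottom plane for spreading fibroblasts.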